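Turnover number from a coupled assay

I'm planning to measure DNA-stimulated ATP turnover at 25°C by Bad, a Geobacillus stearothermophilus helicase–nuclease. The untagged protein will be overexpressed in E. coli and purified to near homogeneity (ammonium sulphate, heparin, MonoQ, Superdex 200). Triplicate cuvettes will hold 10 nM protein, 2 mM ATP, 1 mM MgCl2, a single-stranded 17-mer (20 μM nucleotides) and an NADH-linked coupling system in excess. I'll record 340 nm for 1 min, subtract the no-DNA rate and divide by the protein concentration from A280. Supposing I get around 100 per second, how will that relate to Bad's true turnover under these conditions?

If 100 per second proved wrong despite clean controls, the fault would lie in something the no-DNA subtraction cannot see. One candidate is a co-purifying, DNA-stimulated E. coli ATPase. At 1% of the preparation, however, it would need roughly 10,000 turnovers per second to supply the signal, which is implausible on a 17-mer at 25°C.

Another is that Bad's nuclease destroys its own activator. The cuvette holds about 1.2 μM oligonucleotide, or 120 molecules per enzyme, so substantial depletion within a minute would require roughly one cut per enzyme per second. With ATP in excess over magnesium, free Mg²⁺ is only around 0.1 mM or less, which disfavours cleavage. Serious depletion would also bend the trace.

Finally, A280 counts inactive protein along with active protein. This could make the result somewhat low, but nothing suggests that a soluble, thermostable, gel-filtered preparation would be largely inactive.

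The result should therefore be a fair estimate of Bad's DNA-stimulated turnover per monomer under these conditions. It corresponds to 60 μM ATP hydrolysed in the minute and an absorbance fall of about 0.37 in a 1 cm path, comfortably within the assay's range.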